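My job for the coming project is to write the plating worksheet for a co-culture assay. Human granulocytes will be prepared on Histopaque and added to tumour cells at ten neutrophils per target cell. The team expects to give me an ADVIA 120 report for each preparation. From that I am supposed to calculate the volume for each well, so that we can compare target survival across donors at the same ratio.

I should base the worksheet on the total leukocyte concentration multiplied by a neutrophil fraction counted on a stained cytospin. The printed neutrophil concentration looks like just what I need, but Histopaque isolation leaves these cells with a fainter peroxidase signal, and the instrument books some as monocytes. Dosing from that figure would put more than ten neutrophils on each target and could exaggerate their activity. With the size of the error uncertain, I could not claim that donors had been tested at the same ratio.

The total is safe to use, since the misplaced cells are still in it. For the fraction, I will ask for a Pappenheim-stained slide of each final suspension, with several hundred cells classified before plating. Visual identification bypasses the peroxidase reaction, although I am leaning on established bench use here and not on measured agreement between methods.

The volume per well will be ten times the target number, divided by the product of total concentration and slide fraction. I will make the slide count a required field.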